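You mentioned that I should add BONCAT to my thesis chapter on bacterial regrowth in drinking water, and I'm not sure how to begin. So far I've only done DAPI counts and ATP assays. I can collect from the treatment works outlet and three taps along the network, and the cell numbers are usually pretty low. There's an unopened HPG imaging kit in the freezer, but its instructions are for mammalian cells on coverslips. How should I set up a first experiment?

Start with one tap, ideally the one with the highest ATP, and find a labelling time before comparing sites. Your kit should work on filters if you skip the methionine-free medium and label directly in the water.

Collect into sterile bottles with thiosulfate to quench chlorine. Incubate triplicate 100 ml samples with 1 µM HPG, dark and at network temperature, for 2, 6 and 24 hours. Choose the shortest time giving clear positives, since dechlorinated water allows regrowth. Include no-HPG and formaldehyde-killed controls, plus E. coli labelled in minimal medium to check the chemistry.

Fix with 2% formaldehyde for an hour, collect on 0.2 µm polycarbonate filters and rinse with PBS. Adjust the volume from your DAPI counts: about a million cells suits a 25 mm filter, and a narrower funnel helps with sparse samples. Cut the filters into quarters and freeze the spares. Skip the agarose embedding in some filter protocols, as it raises background if done before clicking.

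Dip pieces through 50, 80 and 96% ethanol, dry, and cover with freshly made click cocktail for 30 minutes in the dark, under a coverslip to limit oxidation. Wash three times in PBS, then in 50% ethanol, and counterstain with DAPI.

Score about 500 cells per sample at fixed exposure, setting the threshold from the no-HPG control. If your cells are faint, try 5 to 10 µM picolyl azide, which clicks more efficiently and can reveal cells that standard azide misses. Transferring cells to a gelatine-coated slide also cuts membrane background, but check recovery. If only E. coli labels, try 10 to 50 µM HPG. Then compare all four sites, reporting both percentage active and active cells per ml.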